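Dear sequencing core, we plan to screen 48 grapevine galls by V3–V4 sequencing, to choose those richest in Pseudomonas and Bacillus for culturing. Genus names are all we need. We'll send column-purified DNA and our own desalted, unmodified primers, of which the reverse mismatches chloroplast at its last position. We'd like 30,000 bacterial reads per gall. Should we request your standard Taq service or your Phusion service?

Taq's error rate is what clients usually ask about, but occasional substitutions will hardly affect genus calls.

More important is that you keep host DNA out with something resembling a copying mistake, and high fidelity comes partly from deleting such mistakes. Phusion can nibble off your discriminating base and then amplify chloroplast. With few bacterial reads left, your ranking would be noisy, and you could pass over the best galls. Experience elsewhere is mixed, so we would check this with your primer.

Please request Taq, which cannot proofread the mismatch away. If you later want Phusion, first reorder the primer with a phosphorothioate bond joining its last two bases. Send three or four extracts ahead, and we'll sequence them with your primers and with 341F/785R. If chloroplast drops close to zero, we can provisionally expect 30–90% bacterial reads, the balance mostly mitochondrial, and plan your 48 libraries at the 30% end.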